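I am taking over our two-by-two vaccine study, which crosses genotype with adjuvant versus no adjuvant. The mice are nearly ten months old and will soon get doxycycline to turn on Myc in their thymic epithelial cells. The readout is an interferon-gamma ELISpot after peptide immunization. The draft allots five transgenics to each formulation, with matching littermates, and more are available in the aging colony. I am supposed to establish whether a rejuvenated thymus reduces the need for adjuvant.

My biggest problem is that five transgenics may contain only one or two with a regrown thymus. Induction succeeds in that sense about a third of the time, and reporter staining looks the same in the failures. Grouping by genotype would hide roughly two thirds of any effect.

First come the numbers. Ten responders divided by a planning rate of 0.35 means about 29 inductions on average, or 38 for 90% assurance. I will add spares for deaths and recheck whether five per arm can detect an interaction. The rate is poorly established and nonresponse is unexplained, so I will track our own.

Second, I need time for regrowth and naive T-cell export. I will give doxycycline for two weeks and wait three to six months. Anything quicker would need a pilot.

Third, I must book the ultrasound. Mice go on their backs, anesthetized and depilated, for transverse scans over the upper third of the chest at about 40 MHz and 6–8 mm depth. I will see only the top of the organ, so volume is an index.

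Fourth, that index needs calibrating. I will scan unimmunized young, aged and induced mice, count their thymic cells, and regress count on volume. My starting cutoff is the volume predicting 1.5 times the aged-control mean, and extra mice will tell me how often it misclassifies.

Fifth, everyone gets scanned shortly before immunization, controls included. I will freeze four categories then: enlarged transgenics, unenlarged transgenics, doxycycline-treated aged littermates and young controls. Adjuvant gets randomized within each. Sorting at dissection would be risky, since inflammation can shrink the thymus.

Sixth, within each formulation I will contrast enlarged mice with both other aged categories. The unenlarged ones show what the transgene does without regrowth and ought to match littermates. I cannot randomize regrowth, so I will compare baseline health and also write up the response fraction and the all-transgenic result.

Finally, I will confirm naive T-cell recovery in the tissue going into the ELISpot. It may be partial in spleen and slight in inguinal nodes, which could change our injection route.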